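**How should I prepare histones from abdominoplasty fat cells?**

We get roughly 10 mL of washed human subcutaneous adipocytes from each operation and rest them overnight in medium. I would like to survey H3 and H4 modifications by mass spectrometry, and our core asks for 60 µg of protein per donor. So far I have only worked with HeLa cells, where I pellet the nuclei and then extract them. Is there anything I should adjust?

Yes, leave out the nuclear isolation. Acidifying whole adipocytes should give you around 100 µg, whereas going through nuclei may leave a third to a half of that, below your core's requirement. These cells are mostly oil, which floats off afterwards, and acid precipitates most nonbasic protein. Expect an extract that looks about two-thirds histone on a gel.

Drain the cells, add 0.33 M H₂SO₄ and immediately give them five Dounce strokes. Try 10 mL of acid, since no ratio has been established. Spin at 250 × g for 10 minutes and discard only the oil. **Mix the pellet back into the aqueous phase**, because histones can be in both. Rotate this slowly in a fresh tube for 2 hours at 4°C, clear it at 100,000 × g for an hour at 4°C, and precipitate the supernatant with 25% trichloroacetic acid.

The yield advantage rests on limited evidence, so check your first preparation by blotting equal cell equivalents of extract and whole cells. Their H3 signals should nearly match.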